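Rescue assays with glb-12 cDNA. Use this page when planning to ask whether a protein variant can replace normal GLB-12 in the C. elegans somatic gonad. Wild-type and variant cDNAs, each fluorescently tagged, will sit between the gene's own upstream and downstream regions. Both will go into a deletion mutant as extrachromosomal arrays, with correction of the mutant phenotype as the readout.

A rescue score arises from two things: the tissue must make the protein, and the protein must work. These flanks drive somatic gonad expression from arrays only when native introns are present. A cDNA lacks them, so a sound protein can appear inactive.

1. Amplify intron 1, introns 2 plus 3, and intron 4 from wild-type genomic DNA. These three short products supply what the cDNA omits.
2. Add each at 2 ng/µL to the rescue construct, supplied as a linear PCR product at 25 ng/µL. This gives working lines without rebuilding anything, though cloning the introns in could be just as good.
3. Treat both cDNAs alike, since both rely on the same flanks. Include constructs with synthetic introns in the tag, which may or may not substitute.
4. Make parallel lines without fragments, balancing total DNA so that the mixes are comparable.
5. Check somatic gonad fluorescence in around ten worms from each of three lines per mix, because the injection marker only identifies carriers.

Judge the variant against wild type using supplemented lines with visible gonadal protein.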